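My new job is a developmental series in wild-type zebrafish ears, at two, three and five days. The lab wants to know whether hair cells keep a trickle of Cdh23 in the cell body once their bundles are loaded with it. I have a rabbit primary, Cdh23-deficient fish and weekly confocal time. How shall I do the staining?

The answer rests on a minor pool beside a major one. It is tempting to accept a stain once the prominent structure looks good, but that says nothing about whether lesser amounts would register. Here, handsome bundles could persuade me that mature cell bodies are empty.

In fact, a fluorophore-conjugated secondary misses cell-body Cdh23 even in normal larvae, so I need to amplify. After postfixing and reblocking, I'll use biotinylated anti-rabbit at 1:250 overnight, avidin-biotin-peroxidase in azide-free block for 25 minutes, and 1:50 fluorescent tyramide for about 20 minutes, with washes between. A pilot will set a development time that shows the pool without saturating, and every age will get that time. Since background rises too, I'll call a cell body positive only if it outshines age-matched deficient and no-primary larvae.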